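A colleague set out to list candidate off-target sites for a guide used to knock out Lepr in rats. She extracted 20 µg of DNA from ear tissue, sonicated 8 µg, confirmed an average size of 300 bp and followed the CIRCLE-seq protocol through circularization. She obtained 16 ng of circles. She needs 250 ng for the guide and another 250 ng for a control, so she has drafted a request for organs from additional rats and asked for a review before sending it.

The request should wait until she has tried fragmenting the DNA enzymatically. At her present recovery of 0.2% she would indeed need 250 µg, but that figure describes her sonicated preparation. With enzymes, a few micrograms can be enough for a reaction, so her remaining 12 µg may cover both.

The size check could not tell her whether the fragments would ligate. Each must receive two adapters, so a tenfold fall in ligation per end means a hundredfold fall in survivors. End damage from sonication is a plausible cause, although it has not been demonstrated. Support for the better yield is also limited, and she should measure the gain herself.

She should first move the DNA into buffer without EDTA, which inhibits the enzymes. A brief time course on spare, identically extracted DNA will show how long KAPA HyperPlus or a similar kit takes to reach 300 bp. She can then digest 3.5–4 µg, repair and A-tail the ends, and attach the uracil-containing stem-loop adapter. Lambda exonuclease and exonuclease I remove anything incompletely ligated. USER enzyme and polynucleotide kinase prepare the survivors for circularization at 5 ng/µL, and Plasmid-Safe DNase destroys what stays linear.

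The deciding number is the mass of circles divided by the mass of input. Dividing 500 ng by this recovery gives the DNA needed for both reactions. At about 5% or better her stock suffices, and she should send the request only if the calculation shows a shortfall.

With enough circles, she should cleave 250 ng in 100 µL using Cas9 and guide at 90 nM each, then build and sequence the library beside the control. Lepr should be among the highest-ranked sites, with a consensus resembling the guide and PAM. Unusual reads deserve inspection, because this fragmentation can join opposite strands locally in a small minority of molecules. Candidates then need amplicon sequencing in edited and wild-type rats, where about 0.1% is ordinary background.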